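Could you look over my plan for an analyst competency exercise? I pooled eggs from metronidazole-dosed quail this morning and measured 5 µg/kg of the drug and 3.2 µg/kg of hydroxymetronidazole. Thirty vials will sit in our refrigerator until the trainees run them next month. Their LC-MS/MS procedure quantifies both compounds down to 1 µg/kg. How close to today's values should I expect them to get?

The month in the refrigerator is what matters here, because even a flawless trainee could miss your values badly. In hen eggs, only about two fifths of the drug and a quarter of its metabolite survive that long at 4 °C. Deuterated standards added at extraction cannot make up for this.

Move the vials to −20 °C today and thaw each only once. Both residues last a month in frozen hen egg, but freezing later saves only what remains.

If you have no freezer, plan for 5 × 0.40 = 2 µg/kg of metronidazole and 3.2 × 0.25 = 0.8 µg/kg of metabolite. The second falls below your limit, so the trainees would need a more sensitive preparation, such as solid-phase extraction with concentration, and validated matrix-matched calibration covering roughly 0.3 to 8 µg/kg.

Those multipliers are thinly supported, and quail egg may differ, so never derive target values from them. Measure replicate vials against fresh standards after a fortnight and just before the exercise, dividing by today's results. Record storage time and temperature on the score sheets.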